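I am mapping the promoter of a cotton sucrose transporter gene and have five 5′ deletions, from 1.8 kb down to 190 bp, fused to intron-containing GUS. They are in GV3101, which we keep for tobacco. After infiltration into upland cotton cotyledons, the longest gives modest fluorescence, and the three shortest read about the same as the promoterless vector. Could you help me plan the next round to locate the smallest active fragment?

Move the whole series, including the promoterless control, into LBA4404 before calling anything inactive. In cotton cotyledons, expect roughly ten times the activity of GV3101 and four times that of EHA105, so your short fragments may simply be below detection. These ratios rest on thin evidence, so check them with your longest and shortest constructs, harvesting at three, four and five days to find the clearest signal in healthy tissue.

Resuspend at OD600 0.8–1.0 in half-strength MS (pH 5.8) with 3% sucrose and 165 µM acetosyringone. Degas briefly and add 0.01% Tween 20. This recipe was tuned for EHA105, so confirm it in your pilot. Assay at least three seedlings per construct, subtracting promoterless activity from 4-MU per minute per milligram of protein.

LBA4404 also provokes more wound-responsive transcription, as does Silwet L-77. Measure GhWRKY40 against GhUBQ7 in inoculated and untreated seedlings. If a decisive deletion removes W-boxes, repeat that comparison in EHA105 with Tween, because the lost activity could reflect infection.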